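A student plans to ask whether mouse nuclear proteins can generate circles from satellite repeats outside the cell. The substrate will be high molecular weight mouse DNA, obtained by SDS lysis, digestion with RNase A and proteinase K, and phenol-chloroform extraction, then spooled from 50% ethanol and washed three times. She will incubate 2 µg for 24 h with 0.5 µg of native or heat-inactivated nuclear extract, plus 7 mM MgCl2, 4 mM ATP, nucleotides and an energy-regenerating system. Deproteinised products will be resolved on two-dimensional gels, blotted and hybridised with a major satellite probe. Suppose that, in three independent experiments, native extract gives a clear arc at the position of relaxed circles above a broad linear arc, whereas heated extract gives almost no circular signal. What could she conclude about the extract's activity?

The signal is satellite DNA in circular form, so the question is where that DNA was before it reached the arc. Mouse cells already contain satellite circles. Lysis, proteinase K and phenol free them from protein and leave them in the aqueous phase. Spooling then favours long strands, leaving most small circles in the ethanol and washes, although some may be carried along.

Could those survivors be trapped in the long DNA and released only when native extract cuts it? To explain the result, nearly all would have to stay hidden in the heated sample through 24 hours in solution, deproteinisation and electrophoresis. Simple entanglement should not hold small circles that well, and protein tethers have been digested. True topological linkage would be needed, but a ring threaded on linear DNA can slide off. Release is therefore unlikely to supply a clear arc. Similarly, supercoiled circles could be nicked into relaxed ones, but the heated sample should then show a supercoiled arc, and it has almost no circular signal.

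The extract could also bring its own circles. However, only 0.5 µg of extract is added, and both reactions receive it. Its DNA would have to be abundant and selectively lost on heating, which is unlikely and easily checked with an extract-only lane.

During incubation, substrate can remain long, be cut into linear fragments, be degraded or be joined into rings. Degradation and subsequent recovery losses remove signal, while the second gel dimension separates rings from linear fragments. Both samples then undergo the same transfer and hybridisation.

She can reasonably conclude that the extract contains a heat-sensitive activity, most likely protein, that generates circles containing major satellite sequence from genomic DNA in vitro. The result does not distinguish recombination between repeats from cutting and end joining, or establish satellite specificity or a requirement for ATP or DNA synthesis.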